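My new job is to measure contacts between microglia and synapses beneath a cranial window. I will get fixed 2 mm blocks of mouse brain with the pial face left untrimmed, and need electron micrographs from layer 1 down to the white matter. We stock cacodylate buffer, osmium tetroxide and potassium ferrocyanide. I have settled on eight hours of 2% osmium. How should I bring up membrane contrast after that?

Whatever I use must pass through one region I need in order to reach another. If it dislodges stain as it goes, the shallow region could be spoiled before the deep one is ready.

A separate ferrocyanide bath is the natural choice, and it can dislodge osmium, starting at the surface. Layer 1 would fade first, and I might mistake unreadable contacts for an effect of the window. A very long soak at room temperature could even crumble that face. Yet the 90 minutes used at 1 mm could leave me missing deep contacts instead.

I therefore can't borrow osmium's square law, or trust a flat limit. Some labs find damage after about 12 hours, while 17–22 hours followed by more osmium can give even contrast in blocks like mine.

I'll look for a protocol validated on 2 mm brain and use it whole, later osmium included. If none fits, I'll check that spare blocks are osmicated through, give them buffered 2.5% ferrocyanide for 1.5, 6, 12, 18 or 24 hours, and finish them alike. I'll take the shortest bath whose micrographs are readable at both pia and core.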